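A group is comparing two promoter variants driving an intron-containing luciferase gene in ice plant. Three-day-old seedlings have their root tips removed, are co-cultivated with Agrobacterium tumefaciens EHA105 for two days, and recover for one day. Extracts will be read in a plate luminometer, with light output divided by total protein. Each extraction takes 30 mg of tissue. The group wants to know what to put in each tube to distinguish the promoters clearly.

Start with how the reading arises. Let organ i supply a fraction wᵢ of the extract's protein, let fᵢ be the fraction of its cells expressing the construct, and let aᵢ describe their reporter output. Light per unit protein is then roughly

S = background + Σ wᵢ fᵢ aᵢ.

The promoter comparison concerns a, but it is readable only where f is appreciable. One might expect f to peak in the cut root. With EHA105 in young ice plant seedlings, however, expression occurs mainly in cotyledons, and GUS staining detects none in roots. Wounding raises the share of transformed seedlings without determining the expressing organ.

For roots, S may therefore sit near background with either promoter. For whole seedlings, the other organs add protein but probably little light. Making the cotyledon share w equal to 1 should give the strongest signal, which leads to this procedure.

1. Keep the three-day-old seedlings and the root tip cut. Induce the bacteria in acidic AB-MES medium with 200 µM acetosyringone.
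2. Check where f is high by staining whole seedlings from a parallel batch given intron-containing GUS, which bacteria cannot splice. Match the strain and promoter if possible. The known pattern rests on limited staining evidence, and a more sensitive assay might detect a little root activity.
3. After recovery, remove the cotyledons, blot them and freeze them immediately. Exclude hypocotyls and roots.
4. Weigh spare pairs and set n = 30 mg / mass per pair. At 2 mg per pair, for example, each tube needs 15 seedlings. About three quarters should contribute expressing cotyledons, but that fraction counts seedlings and may greatly exceed f. Use several independent pools per promoter because delivery varies.
5. Read untransformed cotyledons for background and a known active luciferase sample to check the reagents. Subtract background before comparing promoters. If both variants are dark, examine the stained batch before concluding that neither works.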